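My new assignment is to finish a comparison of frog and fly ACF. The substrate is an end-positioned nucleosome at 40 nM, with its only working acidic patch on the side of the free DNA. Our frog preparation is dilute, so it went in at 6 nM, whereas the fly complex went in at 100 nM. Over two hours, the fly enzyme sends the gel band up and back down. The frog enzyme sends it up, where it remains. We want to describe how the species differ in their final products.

Concentration alone could explain this difference. With so little frog enzyme, octamers passing through the middle might need overnight or several days to move on, so two hours proves little. I will concentrate that preparation and test it at 100 nM, while following the 6 nM reaction through 4, 17, 48 and 90 hours. That schedule is borrowed from qualitative fly results, and my gels must show whether it suits frog ACF. Claiming a different destination requires stable late lanes that match the concentrated reaction. If they are still shifting, I will report only direction.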